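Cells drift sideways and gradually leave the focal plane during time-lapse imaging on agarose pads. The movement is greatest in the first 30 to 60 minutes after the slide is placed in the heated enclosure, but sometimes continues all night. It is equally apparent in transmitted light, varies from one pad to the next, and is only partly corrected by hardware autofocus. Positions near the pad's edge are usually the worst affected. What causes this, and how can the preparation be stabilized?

The pad is most likely shrinking as it dries, with thermal settling adding to the first hour's movement. Hardware autofocus tracks the coverslip, so it cannot correct sideways motion or cells moving away from the glass.

- Evaporation explains overnight drift that is worst at the edges. Enclose the pad in a Gene Frame or seal the chamber with VALAP, leaving an air space for oxygen. In a dish, add wet tissue and seal the lid.
- Temperature changes cause early drift. Preheat the enclosure, stage and objective for at least two hours, prewarm the pads, and let the mounted slide settle for 30 minutes.
- Wet or uneven pads slide and relax. Cast 1.5 to 2% agarose between glass slides with a fixed spacer, spot about 1 µl of cells, and let it absorb before lowering the coverslip without pressing.

To separate these, image beads dried onto the coverslip alongside the cells. If beads and cells move together, look at temperature and slide clamping. If only the cells move, the pad is responsible, with movement towards its centre suggesting drying.

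Choose fields a millimetre or two inside the edge, and keep the heater's airflow off the sample. Residual drift can be handled with image-based autofocus or a small z-stack, followed by registration on the transmitted-light channel. If overnight runs still fail, a microfluidic chamber avoids pad shrinkage altogether.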